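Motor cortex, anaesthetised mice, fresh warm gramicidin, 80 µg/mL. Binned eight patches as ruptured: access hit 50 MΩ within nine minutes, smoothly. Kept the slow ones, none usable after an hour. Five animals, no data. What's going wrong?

My bet is that you've been binning your good recordings. With fresh, warm gramicidin at 80 µg/mL, usable cortical patches in vivo typically fall smoothly to around 50 MΩ within ten minutes of sealing. Rupture usually gives an abrupt drop between test pulses, with suddenly larger capacitive transients. The slow patches probably had too little gramicidin reaching the membrane, and waiting rarely rescues them.

Reopen those eight files and look for steps, then keep the next fast patch and test it:

- Use about 140 mM chloride in the pipette and evoke a GABA-A response. An intact patch should reverse well negative, usually between −80 and −55 mV, while a ruptured one heads towards 0 mV. Correct for series resistance offline.
- If you have two-photon imaging, add about 50 µM Alexa 594, which stays out of the soma while the patch holds.
- Finish by deliberately breaking in. A jump in reversal or dye entry confirms that it was perforated beforehand.

Start recording once access is stable below 100 MΩ. If it's still above that ten minutes after sealing, take a new pipette, even if it's creeping down. If many stall, remake the solution and shorten any gramicidin-free tip fill, which delays perforation. Replace the solution every two hours anyway. The cutoff is a rule of thumb, so if your good patches only just make it, follow a few slower ones and extend it only if they become usable.

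Should the fast ones really prove ruptured, drop to 40 to 50 µg/mL (which may need longer), use slightly smaller tips and release all suction on sealing. Any of the eight with a smooth time course and stable negative reversal may already be data.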